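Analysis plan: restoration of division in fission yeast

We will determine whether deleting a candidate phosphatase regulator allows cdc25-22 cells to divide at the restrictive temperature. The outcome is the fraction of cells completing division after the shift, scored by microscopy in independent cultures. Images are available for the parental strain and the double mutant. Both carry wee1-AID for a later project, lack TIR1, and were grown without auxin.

Attribution will await two checks. We will quantify tagged and untagged Wee1 at matched stages with an anti-Wee1 antibody. We will also score cdc25-22 and the double mutant under each wee1 allele, subtracting the single mutant's dividing fraction from the double's within each background. Only rescue retained without the tag will be assigned to the deletion alone.

A uniform background is insufficient because an uninduced degron can remove around nine tenths of a protein, sparing otherwise normal cells while strongly relieving a mutant's arrest. Whether this happens to Wee1 is what the checks will establish.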